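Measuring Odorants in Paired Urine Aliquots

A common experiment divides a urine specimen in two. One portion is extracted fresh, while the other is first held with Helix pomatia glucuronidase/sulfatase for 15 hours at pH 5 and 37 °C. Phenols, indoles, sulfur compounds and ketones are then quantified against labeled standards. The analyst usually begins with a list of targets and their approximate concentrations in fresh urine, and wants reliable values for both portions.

The treated signal comes from odorant already present plus whatever the incubation releases or forms. Because the enzyme preparation is crude and urine contains unidentified precursors, an odorant's functional groups predict this addition poorly. Even compounds without an obvious conjugation site can rise tenfold or more.

For planning, allow roughly tenfold for methional, fifteenfold for dimethyl trisulfide and thirtyfold for β-damascenone. Skatole needs only about threefold, whereas indole and guaiacol need around six hundredfold.

Prepare a separate standard mixture for each portion. The fresh spike equals expected concentration times urine volume. The treated spike equals fresh concentration times the urine volume digested times the planning factor, and is added after incubation. Omitting the factor can push a sample well outside a calibration spanning analyte-to-standard ratios of 1:5 to 5:1.

Support for these factors is thin, especially for damascenone, and people differ widely. Try several individual specimens, adjust toward equal analyte and standard, and allow for reruns. Determine the factors afresh whenever the enzyme, incubation, diet or population changes.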